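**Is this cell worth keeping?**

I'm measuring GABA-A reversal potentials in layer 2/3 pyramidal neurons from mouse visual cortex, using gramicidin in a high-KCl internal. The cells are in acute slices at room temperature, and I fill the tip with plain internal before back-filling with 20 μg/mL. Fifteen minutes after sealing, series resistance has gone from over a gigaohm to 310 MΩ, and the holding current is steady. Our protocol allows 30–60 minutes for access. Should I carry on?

Yes, keep the cell and give it the time your protocol allows.

Long waits become wasteful in blind recordings from living mouse cortex with warm, freshly mixed gramicidin at 80 μg/mL right to the tip. Under those conditions, good patches open in about 10 minutes, and experience suggests that any still over 100 MΩ should be replaced.

Your tip, however, started with no gramicidin in it. The drug must diffuse down to the membrane before pores can form, and your dilute back-fill and cool bath also favor a slow start. A reading of 310 MΩ at a quarter of an hour is unremarkable, and quitting now could discard a good cell.

Keep giving −10 mV test steps every few minutes, and take series resistance in MΩ as 10 over the transient's peak in nA. Begin measuring when it settles within your usual acceptance limit. Stop if the seal deteriorates, the hour passes without adequate access, or the reversal potential jumps toward 0 mV and stays there, which means pipette chloride has entered through a rupture.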